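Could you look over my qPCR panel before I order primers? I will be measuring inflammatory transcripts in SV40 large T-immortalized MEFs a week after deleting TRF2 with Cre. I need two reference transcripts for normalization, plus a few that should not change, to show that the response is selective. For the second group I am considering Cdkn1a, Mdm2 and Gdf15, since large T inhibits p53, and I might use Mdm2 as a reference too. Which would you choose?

Take all three off your list of unchanging transcripts. In large T MEFs, TRF2 deletion makes Cdkn1a one of the most strongly upregulated genes, the p53 target set rises, and proliferation stops. The damage may be strong enough to activate p53 despite large T, or other stress pathways may raise these transcripts while p53 stays mostly blocked. Dividing by a rising reference would shrink your inflammatory inductions and make stable genes look repressed.

Here is how I would build the panel.

1. Keep Cdkn1a, Mdm2 and Gdf15 on the plate as readouts that you expect to go up.

2. Choose six or so candidate controls that are neither p53 targets nor inflammatory genes. Tbp, Hprt, Rplp0 and Ppia are worth testing. Avoid cell-cycle genes, because you will be comparing growing cultures with stalled ones.

3. Set up triplicate cultures of deleted cells, undamaged floxed cells and Cre-only cells without the floxed alleles. Harvest about seven days after induction, and confirm deletion by genotyping or western blot.

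4. Reverse-transcribe equal amounts of RNA, check primer efficiencies, and compare the candidates' raw Ct values across groups. Take the two steadiest as references, and keep other stable candidates as your unchanging controls.

5. For each gene, subtract the mean reference Ct from its own Ct to get ΔCt. Subtract the control group's ΔCt to get ΔΔCt. With efficiencies near 100%, the fold change is 2^(−ΔΔCt).

6. Compare the three p53 targets with both controls. If they rise together, do not call the line p53-null or blame a flat inflammatory gene on a silenced pathway. If they do not rise, use primary MEFs for any questions about the p53 response.

Order primers for the new candidates, and list your original three under expected responders.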